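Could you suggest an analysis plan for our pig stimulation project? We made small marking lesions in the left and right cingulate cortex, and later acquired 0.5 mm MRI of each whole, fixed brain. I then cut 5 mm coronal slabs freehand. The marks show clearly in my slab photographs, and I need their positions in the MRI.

Give each hemisphere its own 3D mask and its own registration. The halves can part and probably shear under the knife, so a shared surface could misplace both marks.

After rigid, affine and in-plane alignment, refine about 32 control points for depth and in-plane movement simultaneously. Start with depth bounds near 7 mm, a figure borrowed from humans.

Locate the marks using wT_left + (1 − w)T_right, fading the left weight w from one to zero between hemispheres. Evidence for this fusion is only visual, so confirm it on anatomical points you identify separately.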